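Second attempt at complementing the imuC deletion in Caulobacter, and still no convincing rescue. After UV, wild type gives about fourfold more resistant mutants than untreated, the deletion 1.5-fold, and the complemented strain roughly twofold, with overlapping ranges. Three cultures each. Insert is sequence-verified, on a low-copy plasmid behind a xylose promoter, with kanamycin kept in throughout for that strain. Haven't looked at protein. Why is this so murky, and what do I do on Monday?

Most likely the assay can't yet resolve a rescue. Your whole window is 1.5-fold to fourfold, and spontaneous counts can vary that much among three cultures. The strains also aren't matched, since only one carries a plasmid and grows in kanamycin. After that, I'd suspect too little ImuC, because the xylose promoter doesn't follow the SOS burst of its partners, ImuA and ImuB.

On Monday, start moving empty vector into wild type and the deletion, and your construct into wild type, where reduced mutagenesis would suggest interference. Check that the construct has a ribosome binding site. Meanwhile, try three UV doses on wild type to widen the window, measuring survival and keeping the dose with the strongest induction. Include one well below your current dose, since heavy killing may mask induction.

Then run six to eight independent cultures per strain, splitting each into irradiated and untreated halves. Use kanamycin for all starters, omit it from UV onward, and check plasmid retention. Give 0.3% xylose from a few hours before UV through overnight recovery in the dark. Compare UV minus untreated mutants per viable cell, since ratios magnify background noise.

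If the vector controls separate cleanly but rescue still fails, express imuC from the imuA promoter, which is more useful than a blot now. Failing that, restore the gene at its own locus. Rescue there implicates plasmid expression, while continued failure suggests a second mutation.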